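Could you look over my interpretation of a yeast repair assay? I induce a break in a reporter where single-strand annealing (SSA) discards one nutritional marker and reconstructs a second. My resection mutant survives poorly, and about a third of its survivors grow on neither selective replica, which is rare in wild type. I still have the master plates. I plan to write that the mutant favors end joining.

A colony can carry the finished SSA product without growing on selection, so that whole third remains unassigned. From your nonselective masters, sequence the junctions of at least 10–20 double negatives per strain, with parental and marker-positive controls. Multiply the fraction showing SSA by the double-negative count, and add that to your SSA colonies. Claim end joining only where you read its junction. Then follow product formation and cutting by qPCR, because SSA may simply be late. How often plates mislead is poorly established, so let your own sequences decide.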